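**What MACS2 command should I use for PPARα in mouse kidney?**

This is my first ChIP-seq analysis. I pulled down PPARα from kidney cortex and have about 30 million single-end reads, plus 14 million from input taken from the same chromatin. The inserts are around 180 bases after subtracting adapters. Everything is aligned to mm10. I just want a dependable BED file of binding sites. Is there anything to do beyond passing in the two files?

**Best answer**

Yes, run it both with and without the input. People expect an input only to remove false peaks, but it can also add weak ones, sometimes enough to multiply the total several times.

The likely reason is that MACS2 tests against the larger of the genome-wide rate (reads × fragment length / effective genome size) and local rates. With `-c`, local rates come from your input. Otherwise they come from the nearby 10 kb of ChIP. Where a thin input dips beneath the ChIP's real background, noise can pass.

Start with these commands:

`macs2 callpeak -t chip.bam -c input.bam -g mm --nomodel --extsize 180 -q 0.05 -n with`

`macs2 callpeak -t chip.bam -g mm --nomodel --extsize 180 -q 0.05 -n without`

Leave the length pinned at 180, since a bad automatic estimate can also change the count dramatically.

Filter both outputs against the mm10 blacklist and count them. Be wary if "with" is severalfold larger. Do both again at `-q 0.01`, where a collapse means many calls barely qualified.

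Now comes the deciding part. Use `bedtools intersect` to make three files containing shared, with-only, and without-only peaks. For each file, plot ChIP coverage across the summits and their flanks, and compare PPAR response element frequency with random regions matched for length and GC content. Don't pool them, or the strong shared sites will make everything look fine.

If the with-only peaks are mostly level with their surroundings and poor in motifs, use "without", deleting anything that has an obvious twin in the input track. If they look like real sites, or the input mainly clears out artifacts, use "with". Make sure familiar targets such as Acox1 remain, and report all four counts.

The evidence behind this advice is confined to one factor in liver, without validation of the doubtful peaks, so let your own plots settle it.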